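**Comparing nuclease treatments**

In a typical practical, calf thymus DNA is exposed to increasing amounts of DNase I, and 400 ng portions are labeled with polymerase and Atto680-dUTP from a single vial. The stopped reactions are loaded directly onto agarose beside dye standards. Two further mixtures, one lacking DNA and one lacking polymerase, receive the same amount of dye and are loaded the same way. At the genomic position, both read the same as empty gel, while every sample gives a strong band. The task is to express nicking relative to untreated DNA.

Direct loading gives misleading results when a fluorescent nucleotide stock contains impurities that comigrate with DNA. This is to be expected with CF680R-dUTP and occurs in certain lots of Atto680-dUTP. The extra fluorescence raises apparent incorporation and draws ratios toward one, and the remedy is a P30 gel-filtration spin column before electrophoresis.

Here, the two unpurified controls show that the remedy is unnecessary. Comigrating impurities would have appeared in the lane without DNA, and dye clinging to DNA would have appeared in the lane without polymerase. Both are negligible beside even the weakest sample. The existing gel can therefore be analyzed in the ordinary way.

1. Confirm that no band saturates the detector. Integrate the genomic region of each lane, treating local gel background consistently.
2. Plot the intensities of the standards against their dye content and fit a straight line to obtain the slope.
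3. Determine the mass of DNA in each band, for example by staining after the scan and comparing with known amounts.
4. Calculate dye per microgram as (band intensity − no-polymerase intensity) / (slope × DNA mass in micrograms). The subtraction will make almost no difference in this case.
5. Divide the result for each nuclease dose by the result for untreated DNA.
6. To establish the working range, combine heavily nicked and untreated DNA in several proportions, keeping each total at 400 ng. After labeling with the same stock, signal should rise linearly with the nicked fraction.

The resulting ratios describe relative nicking. They cannot be converted to breaks per kilobase without reference DNA of known nick density, because synthesis from a single break may insert more than one fluorescent nucleotide.

Direct loading remains appropriate for this vial under these conditions. A different lot, supplier or gel system needs its own control lanes, since behavior in one setup does not establish behavior in another.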